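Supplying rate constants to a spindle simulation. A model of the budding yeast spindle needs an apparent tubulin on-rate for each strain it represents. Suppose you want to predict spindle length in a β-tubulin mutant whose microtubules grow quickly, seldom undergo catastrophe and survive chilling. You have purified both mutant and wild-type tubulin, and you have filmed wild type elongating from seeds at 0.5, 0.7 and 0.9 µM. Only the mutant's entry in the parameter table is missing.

At those concentrations, an assembly-favoring mutant may polymerize in solution, spoiling the rate your simulation needs. First dilute the pure mutant stepwise to well below 0.5 µM. Wherever seeds elongate measurably, record several concentrations and fit growth rate as v = kC − b. Compare the slopes, which reflect apparent on-rates, even if the proteins share no usable concentration.

If nothing works, compare a 1:1 mutant and wild-type blend with wild type at your original totals, confirming that 0.45 µM wild type alone cannot grow. This fallback is thinly tested, and its rates cannot supply a pure-mutant parameter.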